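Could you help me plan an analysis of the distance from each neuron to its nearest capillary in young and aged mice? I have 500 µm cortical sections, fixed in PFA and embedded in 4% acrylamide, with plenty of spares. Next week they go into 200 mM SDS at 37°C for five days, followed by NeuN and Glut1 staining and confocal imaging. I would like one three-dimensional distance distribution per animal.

Settle the SDS time first, because unlabeled capillaries will inflate your distances. Under these conditions, labeling is best after one to two days and reaches less deeply by three, probably through epitope damage. The surface can still look normal. Results elsewhere are mixed, so check with your spares.

1. Clear sections from three mice per age for one, two or three days.
2. Wash, stain for only 18–24 hours to expose penetration differences, and image the full thickness with identical settings.
3. Segment each plane, and subtract mean intensity outside the mask from mean intensity inside it.
4. For each antibody, find the depth where this signal drops to half its maximum. Choose a duration that keeps both markers deep and bright. Brightness matters because damaged tissue consumes less antibody, which can mimic good penetration.
5. Stain the study sections with 5 µg/mL antibody for three days at room temperature, and confirm that both labels reach the center at both ages.

Then compute a distance transform from the capillary mask and read it at each neuron's centroid.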